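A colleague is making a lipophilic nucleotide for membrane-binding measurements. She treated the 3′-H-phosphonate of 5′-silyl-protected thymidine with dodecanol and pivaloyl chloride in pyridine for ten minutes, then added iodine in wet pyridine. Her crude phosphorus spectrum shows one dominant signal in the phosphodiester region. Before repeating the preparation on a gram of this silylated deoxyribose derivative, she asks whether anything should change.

Coupling and oxidising in pyridine is the standard approach, and its weakness is that the solvent is also a nucleophile. When the H-phosphonate occupies the anomeric position of a reactive sugar, pyridine can expel the activated phosphorus group and form an N-glycosyl pyridinium salt. Such substrates call for 2,6-lutidine in both stages and about a day of coupling.

Her phosphorus, however, is on the 3′ oxygen. The anomeric carbon carries thymine, so there is no anomeric phosphorus group to displace. Silyl protection and a deoxy sugar do not create the problem by themselves, and changing solvent would slow a suitable reaction for no reason.

She should go ahead in pyridine. She can dry the salt thoroughly, keep her reagent ratios, and add the pivaloyl chloride gradually to control warming on the larger scale. Once an aliquot shows complete coupling, normally within minutes, she should oxidise as before, quench with thiosulfate and purify. Routine NMR and mass spectra will serve to confirm the isolated diester.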